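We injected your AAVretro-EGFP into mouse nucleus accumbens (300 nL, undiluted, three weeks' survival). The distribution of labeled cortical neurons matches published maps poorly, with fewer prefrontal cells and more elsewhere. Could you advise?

The likeliest explanation is that the injection was off center or spread beyond the accumbens. AAVretro normally labels prefrontal inputs well, so fewer cells there with more elsewhere suggests uptake by a different set of terminals. In order of likelihood, I would consider these causes.

1. The deposit may be misplaced, or virus may have refluxed into dorsal striatum and overlying cortex. Many cells in motor, somatosensory or dorsal cingulate cortex would support this. Typical adult core coordinates are AP +1.3, ML 1.1 and DV 4.5 mm below the skull at bregma, so check your depth reference. Use a fine glass pipette, inject at about 30 to 50 nL/min, and wait ten minutes before withdrawing slowly.

2. The injection may be too large. A volume of 300 nL can reach adjacent striatum, olfactory tubercle and ventral pallidum, with heavy piriform labeling suggesting ventral spread. Try 100 nL, at around 2 to 5 × 10^12 vg/mL if your stock is more concentrated.

3. The published maps may not be comparable. Core, medial shell and lateral shell receive different inputs, and AAVretro favors some cell populations compared with CTB, Fluoro-Gold or rabies. Compare against the same subregion and, ideally, the same tracer.

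The quickest check is to reimage your injection sections at low exposure and locate the track tip relative to the anterior commissure. EGFP alone is a poor guide to the deposit, because labeled incoming axons also fluoresce. A pattern that varies with tip position across mice points to targeting, whereas a consistent pattern with good placement points to spread or tropism. Three weeks is adequate survival.

Next time, pilot the smaller volume in two or three mice, with a little fluorescent bead suspension to mark the site. If the mismatch persists, inject fluorescent CTB at the same coordinates. If CTB gives the expected map, the difference lies with the vector, and CTB is the better choice for an input survey.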